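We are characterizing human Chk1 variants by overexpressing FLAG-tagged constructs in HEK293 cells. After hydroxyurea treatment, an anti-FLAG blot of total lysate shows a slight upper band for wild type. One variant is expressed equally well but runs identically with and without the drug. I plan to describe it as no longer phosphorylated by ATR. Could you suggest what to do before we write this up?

Hold that description until you have looked for the phosphate directly. When Chk1 is overexpressed, the shifted form may be a small minority, and a variant with less of it can appear as a single band. Seeing wild type shift does not exclude this.

Treat cells carrying the variant, wild type, S345A or empty vector with and without hydroxyurea. Lyse cold with phosphatase and protease inhibitors, then immunoprecipitate FLAG from a large input. Blot half the eluate with an antibody against human phospho-S345 Chk1 and half for the tag.

The starting input of about 10 mg comes from limited fission yeast experience. Adjust it for your cells by checking FLAG depletion and diluting the treated wild-type eluate to find your detection limit.

Even a faint band counts as phosphorylation if it is induced and reproducible. If none appears, write "no detectable S345 phosphorylation," provided that wild type responds, recovery is similar, and S345A and vector are blank on the phospho-blot. Otherwise the question stays open. This antibody cannot speak for other ATR sites, such as S317.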